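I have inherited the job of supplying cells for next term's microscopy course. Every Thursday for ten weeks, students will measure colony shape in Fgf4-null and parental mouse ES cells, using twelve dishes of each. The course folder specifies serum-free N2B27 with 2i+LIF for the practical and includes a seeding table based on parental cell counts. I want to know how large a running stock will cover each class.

An afternoon without serum and a whole term without it are different demands. Fgf4-null cells can slow drastically over prolonged culture in serum-free 2i+LIF, although MEK is inhibited in both lines. Following the folder's table might supply the first classes and leave later ones short.

I will therefore keep the mutant stock on fibronectin with 10% fetal bovine serum, alongside the usual 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Each Wednesday, at least 24 hours before class, I will wash the teaching dishes into serum-free 2i+LIF to limit signals from serum. Giving the parental dishes the same history will keep the comparison fair.

For stock size, I need the mutant's own ratio of harvested to seeded cells, F. If the dishes and continuing stock require N cells, I must seed at least N/F one passage earlier.

Support for this precaution is thin, with no reported growth curves. I will freeze spare vials early and chart both lines' cumulative doublings all term to catch any late decline.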